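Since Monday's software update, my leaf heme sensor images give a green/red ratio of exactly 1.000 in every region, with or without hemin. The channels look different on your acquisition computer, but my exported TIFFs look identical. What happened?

Most likely the update reset the export settings, so the same channel or a merged image is being saved twice. A ratio of exactly 1.000 everywhere means you're dividing an image by itself. Since the channels differ on the acquisition computer, your originals are probably fine.

Open a native file in Fiji through Bio-Formats, split the channels and remeasure a few regions. If sensible ratios return, work from those files, or re-export separate grayscale channels at full bit depth with overlays and autoscaling off.

To confirm the duplication, subtract one old TIFF from the other with 32-bit output, which should give zero everywhere. If they differ, check whether changed channel names make your macro load one twice.

Keep the originals and reprocess everything exported since Monday.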